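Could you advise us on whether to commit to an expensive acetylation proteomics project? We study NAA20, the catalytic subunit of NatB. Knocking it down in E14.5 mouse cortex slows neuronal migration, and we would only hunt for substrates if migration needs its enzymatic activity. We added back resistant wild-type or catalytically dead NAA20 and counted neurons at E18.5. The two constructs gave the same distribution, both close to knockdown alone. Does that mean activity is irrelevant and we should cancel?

Hold the decision, because your experiment hasn't yet tested catalysis. A dead enzyme is informative only when the live one rescues.

My first suspect is a shortage of NAA25, the subunit that NAA20 needs for stability and function. You didn't knock it down, but the cells may have little available for a plasmid's worth of new NAA20. Both constructs would then be ineffective for the same reason. That also means you shouldn't condemn the hairpin yet.

1. Express NAA20 with and without NAA25, spin the lysates, and blot the input and supernatant. Look for more soluble NAA20 when its partner is present.
2. Repeat the rescue with NAA25 included, which is the change that matters most. You need a non-targeting group and four knockdown groups, receiving empty vector, NAA20, NAA25, or the two together. Use one promoter for both cDNAs and balance the DNA with vector.
3. Give NAA25 and the pair to embryos without knockdown to catch effects of excess protein. Also knock down Naa25, which should mimic your phenotype.
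4. Keeping NAA25 fixed, vary the NAA20 plasmid in modest increments. Take the lowest amount that restores control positioning.
5. Only then swap in the dead mutant, still with NAA25, and confirm that its soluble level matches wild type.
6. Keep your E18.5 endpoint, since slow neurons can catch up later, and judge every group against both knockdown and control.

If the active pair rescues and the dead pair doesn't, go ahead with the proteomics. If both rescue, and the mutant really is inactive, a substrate hunt is hard to justify. If neither does despite good soluble expression, try an independent hairpin.

I'm extrapolating from narrow evidence on a different enzyme, so let the first two steps tell you whether NatB behaves this way.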